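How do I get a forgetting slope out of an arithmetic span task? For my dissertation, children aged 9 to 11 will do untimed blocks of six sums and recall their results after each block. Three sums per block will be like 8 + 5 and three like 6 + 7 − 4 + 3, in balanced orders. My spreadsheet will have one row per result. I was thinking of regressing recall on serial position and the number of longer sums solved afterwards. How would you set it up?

Add a column for the length of the sum that produced each result, and put it in the regression. That matters more than anything else here.

Children in your age range recall results of multi-step sums worse than results of short ones, although solving a sum adds nothing to the time its own result must be held. Balanced orders don't remove this cost. And because you always have three long sums, a result followed by many of them tends to come from a short sum. In first position, three later long sums guarantee a short first sum, while two guarantee a long one. Your easier results get the longer delays, so the slope can come out too shallow even with position controlled.

I would do the following.

1. Score recall against the child's own result, so that arithmetic slips don't count as forgetting.

2. Within each position, tabulate the proportion of long-sum results at each level of delay. This shows you the imbalance.

3. Compare long-sum and short-sum results at the same position with the same later sums. Position six is easiest. A deficit there can't be due to later sums, though the preceding mix differs too. Carry on even if you find nothing, since that wouldn't clear positions one to five.

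4. Fit this logistic mixed model: recalled ~ factor(position) + own_long + later_long_count + (1 | child). The own_long coefficient estimates the cost, and later_long_count gives your forgetting slope.

5. Refit without own_long. A slope that moves towards zero suggests that the simpler model was masking forgetting.

If your materials aren't final, choose each sum's length independently, so that blocks contain different numbers of long sums. Step 5 should then change very little even when the cost is real, so judge the cost from its own coefficient. With either design, report the slope from step 4.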